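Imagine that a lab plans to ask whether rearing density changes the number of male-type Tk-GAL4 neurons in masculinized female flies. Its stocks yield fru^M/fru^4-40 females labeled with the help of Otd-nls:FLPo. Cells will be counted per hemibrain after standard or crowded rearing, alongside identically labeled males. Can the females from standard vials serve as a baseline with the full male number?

Use those females as planned. A count reflects both fru alleles, including any tool inserted there. One fru^M copy opposite wild type gives an incomplete labeled set, while the same copy opposite the deficiency gives the male number. The reason is unknown, so the baseline must be chosen by full genotype. These females already carry the deficiency. Their recombinase lies outside fru, so it adds no further allele, as the apparently hypomorphic fru^FLP would. It follows that the baseline is sound, and the lab should compare the rearing conditions directly.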